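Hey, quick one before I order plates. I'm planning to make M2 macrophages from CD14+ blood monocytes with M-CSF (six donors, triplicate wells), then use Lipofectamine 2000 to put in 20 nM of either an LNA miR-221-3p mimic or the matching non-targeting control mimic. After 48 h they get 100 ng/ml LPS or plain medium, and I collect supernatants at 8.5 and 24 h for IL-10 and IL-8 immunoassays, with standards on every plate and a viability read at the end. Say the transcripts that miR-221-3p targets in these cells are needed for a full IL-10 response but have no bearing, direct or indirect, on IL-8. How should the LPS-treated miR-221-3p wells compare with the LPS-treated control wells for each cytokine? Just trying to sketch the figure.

A mimic adds miR-221-3p activity, so it will repress its target transcripts, and 48 h is usually enough for the corresponding proteins to fall. If those proteins are needed for a full IL-10 response, the cells will make less IL-10 when LPS arrives. MicroRNA repression is partial and not every cell gets transfected, so expect a blunted response with some induction left.

The one thing I'd pause over is that IL-10 normally feeds back on macrophages to restrain cytokines, including IL-8, so losing some could lift IL-8 by 24 h. But that would be an indirect effect of the targets on IL-8, which your premise excludes, so it doesn't belong in this sketch. Any general activation from the lipid or oligo is shared with the non-targeting control and shouldn't separate the groups either.

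Donors will differ a lot in absolute output, so average the triplicates and plot six paired points per comparison, with the plain-medium wells well below the LPS wells for both cytokines.

For the LPS-treated wells, draw IL-10 lower with miR-221-3p than with the control mimic at both 8.5 and 24 h, and draw IL-8 strongly induced and about equal in the two groups at both times.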